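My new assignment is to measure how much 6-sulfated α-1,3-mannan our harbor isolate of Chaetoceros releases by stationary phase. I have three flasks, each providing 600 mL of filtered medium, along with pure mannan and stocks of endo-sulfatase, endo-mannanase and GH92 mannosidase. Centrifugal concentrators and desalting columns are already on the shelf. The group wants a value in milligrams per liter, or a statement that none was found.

Concentrating and desalting would be quickest, but it keeps the other polymers, and working enzymes can be entirely inactive in that mixture. Three matching zeros would prove nothing. The inhibitor is unidentified and the evidence is only qualitative, so I will build in my own check.

First, I will put 200 mL from each flask through anion exchange. My starting conditions are a 1.35 M NaCl wash and a 2.5 M elution. Because this isolate is new, I will collect salt steps and locate the mannose-rich fractions by acid hydrolysis, then desalt them.

Second, I will digest with all three enzymes in excess, at 0.01–0.1 mg/mL, in 10 mM MOPS at pH 7.5 with 0.5 M NaCl and sea salts for calcium. A matching aliquot gets heat-inactivated enzymes.

Third, I will read reducing sugars with PAHBAH. The digest yields mostly mannose-6-sulfate, so measuring free mannose would require an additional, exo-acting mannose-6-sulfate sulfatase. On fluorophore-assisted electrophoresis, I should see a ladder after the two endo-enzymes and the sulfated monomer after GH92.

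Fourth, I will subtract the control and calibrate against digested pure mannan. Running a known amount through the column gives my recovery, which should be roughly 80%. Culture concentration equals mannan mass in the whole eluate divided by (fractional recovery × culture volume). I will not substitute preparative yield, which can be several times too low. Quantification is not well established across species, so I need my own recovery figure.

Finally, for any negative, I will spike equal amounts of pure mannan into purified sample and buffer and digest both. A smaller gain in the sample means more purification and an "inconclusive" entry. Only a purified sample with the right readout and good spike recovery earns "not detected," and even that leaves other mannan structures possible.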